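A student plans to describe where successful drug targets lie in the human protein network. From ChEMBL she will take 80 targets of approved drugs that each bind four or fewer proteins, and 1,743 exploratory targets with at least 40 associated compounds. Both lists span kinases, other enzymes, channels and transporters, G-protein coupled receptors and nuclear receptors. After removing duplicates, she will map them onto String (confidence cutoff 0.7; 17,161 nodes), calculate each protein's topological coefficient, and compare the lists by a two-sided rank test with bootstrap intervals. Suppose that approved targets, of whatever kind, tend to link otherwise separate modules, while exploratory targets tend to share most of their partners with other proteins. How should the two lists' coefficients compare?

The approved targets should have lower topological coefficients than the exploratory targets.

To calculate a protein's coefficient, take every other protein that shares at least one neighbour with it, count the shared neighbours (adding one if the two are directly linked), average those counts, and divide by the protein's own number of neighbours. A protein linking separate modules has partners in different neighbourhoods, so any other protein shares only a small fraction of them, and the coefficient is low. A protein whose partners are mostly shared with others has large overlaps and a high coefficient.

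Protein classes do differ in connectivity, so one might ask whether the gap would merely reflect different proportions of, say, kinases and G-protein coupled receptors in the lists. That explanation would require approved and exploratory targets to look alike within each class. Here both lists span the same classes, and approved targets tend to bridge modules whatever their kind. Class composition may alter the size of the pooled gap, but it is not its source.

The unequal list sizes are no obstacle to a rank test, and 80 against 1,743 gives good power for a moderate shift, with precision set mainly by the smaller list. If the tendency is reasonably marked, she should see overlapping distributions with a lower median for approved targets, a significant test, and a bootstrap interval for the approved-minus-exploratory difference lying below zero.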